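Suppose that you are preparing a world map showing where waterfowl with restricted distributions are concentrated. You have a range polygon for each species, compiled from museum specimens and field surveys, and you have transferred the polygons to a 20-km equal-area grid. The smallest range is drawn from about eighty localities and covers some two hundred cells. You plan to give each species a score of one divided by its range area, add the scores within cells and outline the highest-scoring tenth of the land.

The ordinary calculation suits these data. Inverse-area weighting becomes troublesome when many species are represented by a small circle around a lone locality. Each circle packs a very large weight into a handful of cells, and the map breaks into isolated spots that may say more about collecting than about endemism. In that setting, a constant is added to every area to moderate the weights.

Here even the most restricted bird has a range supported by dozens of localities and spread over a couple of hundred cells. No single-locality circles enter the sum. A species with a smaller range will count for more, which is the purpose of the index.

Measure each range area, A, in square kilometers, and assign the weight 1/A to every cell that the species occupies. A bird covering 100,000 km² thus contributes ten times as much per cell as one covering 1,000,000 km². Add the contributions, rank the land cells and outline the top 10% as your centers of rarity.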